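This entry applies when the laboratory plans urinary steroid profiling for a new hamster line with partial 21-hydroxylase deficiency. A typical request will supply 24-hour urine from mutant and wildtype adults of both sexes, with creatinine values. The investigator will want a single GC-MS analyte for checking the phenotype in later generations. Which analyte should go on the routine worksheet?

1. Run full scans on three or four hamsters per sex and genotype at study age. In a humanized mouse model, tetrahydrocorticosterone can be undetectable in normal males, so hamsters might share that problem.
2. Look first for tetrahydroprogesterone with three extra hydroxyls, because it rises in those mutant mice in both sexes.
3. Include pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone, since hamsters may differ. Omit the last wherever same-sex controls lack it.
4. Choose a conventional marker if it separates equally well and has an authentic standard. Otherwise, validate the candidate in new animals, or use plasma progesterone if nothing separates.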